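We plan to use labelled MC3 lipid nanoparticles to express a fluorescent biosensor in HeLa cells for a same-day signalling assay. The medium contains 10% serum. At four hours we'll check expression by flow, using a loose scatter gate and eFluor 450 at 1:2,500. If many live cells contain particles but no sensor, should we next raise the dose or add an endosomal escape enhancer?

People often suspect a lack of ApoE for uptake, but your serum supplies it. Both of your fixes assume that whatever passes one viability test is healthy. Where the delivery itself causes injury that the test partly misses, damage looks like inefficiency. Your sensor-negative cells might be dying, and pushing harder could create more of them.

Within hours, these particles can yield a low-forward-scatter population that is well loaded but nearly silent. Your stain flags only half or so of these damaged cells; propidium iodide (PI) plus Annexin V flags essentially all.

So first back-gate the particle-positive, sensor-negative cells onto scatter. Stain an unfixed aliquot with 5 µg/mL PI and titrated Annexin V in calcium-containing buffer for 15–30 minutes, and run it unwashed. If colours clash, use parallel wells with unlabelled particles and non-fluorescent cargo. If the silent cells are shifted and stained, test a lower dose. Pursue escape only if they are healthy.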